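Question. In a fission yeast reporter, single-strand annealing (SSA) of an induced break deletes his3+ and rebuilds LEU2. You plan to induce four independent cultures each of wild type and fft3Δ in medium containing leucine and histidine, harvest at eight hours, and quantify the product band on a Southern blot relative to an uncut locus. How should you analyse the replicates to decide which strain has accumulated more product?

Model answer. Unequal loading is the obvious concern, but the uncut locus corrects for it. A rebuilt marker raises another, since assays that demand something beyond the event itself miss real positives. An actin-like protein, for instance, can assemble without detectably scattering light, probably because scattering needs bundles. Likewise, fft3Δ colonies can carry the SSA product yet fail to grow without leucine.

That error needs a growth test, and this experiment has none. A repaired molecule contributes to the band whether or not its cell can use LEU2. Calculate one ratio per culture, treat the cultures as replicates, and report the difference between strains at eight hours with its confidence interval.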